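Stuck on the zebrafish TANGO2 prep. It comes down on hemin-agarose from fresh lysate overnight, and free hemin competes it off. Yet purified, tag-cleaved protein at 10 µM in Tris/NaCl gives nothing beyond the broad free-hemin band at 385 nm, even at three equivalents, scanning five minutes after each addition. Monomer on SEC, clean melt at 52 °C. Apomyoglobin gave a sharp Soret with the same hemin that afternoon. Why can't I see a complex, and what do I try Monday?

My best bet is that five minutes without reductant is too short. TANGO2 proteins can take hours to develop a Soret peak with ferric hemin, and reductant can speed and strengthen it. Your pulldown had all night, plus the lysate's reductants. Apomyoglobin clears the hemin, and SEC and the melt argue against misfolding.

On Monday, mix 10 µM protein with 10 µM fresh hemin, with and without 5 mM fresh DTT, at 20 °C in the dark. Scan 300 to 600 nm immediately, at 30 minutes and hourly for six hours. Subtract protein-only and hemin-only controls aged alongside, since DTT itself alters heme. If a peak grows near 412 nm, titrate in separate tubes, each incubated to the plateau, and check against a nonbinding protein. Zebrafish protein may differ in timing, and a DTT effect needn't mean ferrous binding. If DTT fails, try dithionite anaerobically.

If nothing appears, repeat the overnight pulldown with purified, cleaved protein, alone and added to untransformed host lysate. Include plain agarose and free hemin competition. Then follow whichever result fits:

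1. If it binds alone, suspect weak or surface binding without an iron ligand, which barely shifts the spectrum. Take difference spectra against matched hemin with 30 to 50 µM protein and 5 µM hemin, since excess hemin masks small changes. Confirm by tryptophan quenching, corrected for inner filtering, or ITC.
2. If it needs lysate, suspect a partner or cofactor. Mass spectrometry of the eluate can identify partners.
3. If neither sample binds, test uncleaved protein. A His tag can bind hemin-agarose and be competed off too.

Should every solution assay stay negative, treat the pulldown as insufficient evidence of direct binding. Even a positive won't establish TANGO2's role in heme handling, which is disputed.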